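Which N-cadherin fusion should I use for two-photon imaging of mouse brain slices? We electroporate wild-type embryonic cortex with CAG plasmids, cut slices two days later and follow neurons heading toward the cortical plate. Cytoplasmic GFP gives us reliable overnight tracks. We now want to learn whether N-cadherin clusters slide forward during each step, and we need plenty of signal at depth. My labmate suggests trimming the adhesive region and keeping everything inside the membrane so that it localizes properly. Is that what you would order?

I would remove the intracellular tail too. A cadherin that cannot adhere but still binds catenins is built like a dominant negative, probably depriving the neuron's own cadherin of its partners. You could end up filming nicely polarized cells that go nowhere. Overexpressing the whole protein can also stall them.

Order a construct that runs from the signal peptide and prodomain through the first extracellular repeat, EC1, skips EC2–EC4, and continues through EC5 and the transmembrane segment. Leave the short charged stretch after the membrane, then put mCherry where the rest of the tail was. It is meant to hitch a ride by pairing laterally with the resident N-cadherin.

This has only modest support, from zebrafish granule cells with expression induced around departure, and the case against the tail is an inference from dominant negatives. Your constitutive CAG promoter therefore needs its own check. See whether the brightest neurons match reporter-free neighbors in departure, speed, direction and any chain formation. Run an ectodomain-deleted construct with an intact tail as your disruption control. Then establish that the reporter overlaps and co-immunoprecipitates with GFP-tagged full-length N-cadherin.

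For imaging, add a membrane label so you can tell surface puncta from Golgi or vesicles. Cut each cell's length into three equal parts and calculate regional intensity over total intensity. Analyze pauses separately from elongation, because pooling blurs the shift.

To answer your sliding question, exchange mCherry for a photoconvertible protein such as Dendra2. Convert one small membrane patch and watch it for a complete step. That takes up to about an hour in fish neurons, but time yours from your tracks.

The construct needs endogenous N-cadherin, cannot rescue a knockout and cannot directly reveal regulation through the tail. It may also mirror native protein imperfectly, so make a knock-in if you need exact proportions.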